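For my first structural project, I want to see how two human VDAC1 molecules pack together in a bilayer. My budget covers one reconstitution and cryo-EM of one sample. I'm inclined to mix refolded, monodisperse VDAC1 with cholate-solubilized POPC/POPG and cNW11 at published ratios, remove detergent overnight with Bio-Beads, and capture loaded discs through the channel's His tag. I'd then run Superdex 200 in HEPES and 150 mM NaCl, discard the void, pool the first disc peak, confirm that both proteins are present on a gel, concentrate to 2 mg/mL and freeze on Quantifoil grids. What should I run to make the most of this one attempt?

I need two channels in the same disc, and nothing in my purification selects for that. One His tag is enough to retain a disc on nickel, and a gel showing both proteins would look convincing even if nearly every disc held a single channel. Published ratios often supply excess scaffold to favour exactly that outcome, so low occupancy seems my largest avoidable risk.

I could also make pairs and then throw them away by pooling the wrong peak. Before equating earlier elution with more copies, I should ask what another copy does to the whole particle. VDAC1 is a hollow barrel of about 31 kDa, almost entirely buried in the membrane. A footprint 4 to 5 nm wide removes roughly 40 to 65 lipids, weighing 30 to 50 kDa, so the disc may lose more than it gains. The circular scaffold cannot lengthen, but it can bend inward around reduced contents. Two-channel discs could therefore be the more compact species, although this estimate is too rough to establish the order.

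I'll load about two VDAC1 per two cNW11, reduce the lipid accordingly, and collect the disc peaks separately, treating the later one as a serious candidate. A gel calibrated with known amounts of both proteins will decide between them. With two belts per disc, pairs should contain equimolar channel and scaffold, and the fractions nearest that ratio will go onto my grids.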